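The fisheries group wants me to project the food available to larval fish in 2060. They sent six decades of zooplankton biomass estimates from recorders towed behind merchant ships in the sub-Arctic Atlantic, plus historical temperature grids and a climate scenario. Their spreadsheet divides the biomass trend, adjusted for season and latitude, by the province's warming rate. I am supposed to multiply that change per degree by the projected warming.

First I must establish whether the towed waters warmed at the rate in that denominator. From a single historical product, I will pull the sampled cell-months, with the biomass analysis's bins and weights, and then the complete provincial grid. I will regress each on a month factor, centered latitude and year, and set the two year slopes and their intervals side by side.

For this province I expect little or no warming along the tows. Shipping lanes can migrate east or west into colder water, which could offset all the regional warming despite the latitude term. That explanation is unproven, but I can probe it by plotting longitude over time and refitting on cells sampled throughout.

If the slopes agree, the denominator passes this check. If they do not, the spreadsheet divides biomass change by warming that the samples never reflected, and my projection would inherit the error. Substituting a sampled slope near zero would only make the ratio unstable, and the ships may have crossed into different communities too. In that case I will deliver the biomass trend for the sampled waters and explain that a 2060 figure needs further evidence.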